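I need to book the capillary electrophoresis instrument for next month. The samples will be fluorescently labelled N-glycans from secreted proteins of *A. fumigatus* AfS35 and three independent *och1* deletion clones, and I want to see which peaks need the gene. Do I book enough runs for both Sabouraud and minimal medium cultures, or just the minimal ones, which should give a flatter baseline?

A flat baseline won't help me if the glycans aren't in the tube. AfS35 shows the Och1-dependent ones in Sabouraud, but in minimal medium it would look like all three clones.

I'll label glycans from matched amounts of protein and run sterile broth to identify background. I also want a deletion clone complemented from *gpdA*, to see the enzyme's effect under strong constitutive expression. The peaks I'm after are parental ones that are missing from clones and broth and rescued by complementation. I'm booking runs for both media.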